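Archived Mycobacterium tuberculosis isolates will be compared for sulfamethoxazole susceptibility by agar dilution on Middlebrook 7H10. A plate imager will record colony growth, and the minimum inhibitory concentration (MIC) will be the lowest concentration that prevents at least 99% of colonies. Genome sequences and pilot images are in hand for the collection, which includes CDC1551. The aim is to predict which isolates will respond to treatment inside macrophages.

A ranking from ordinary agar could label the best intracellular responders as poor ones. The agar lacks vitamin B12, which macrophages seem to supply. In MetH-defective isolates, including CDC1551, B12 represses the alternative methionine synthase MetE, apparently trapping folate and heightening sulfonamide susceptibility.

We will therefore check metH and plate every isolate, beside an intact reference, without B12, with B12 titrated from 1 µM, and with B12 plus 1 mM methionine to test for starvation. Wherever drug-free controls grow, we will report the B12-free MIC divided by the B12 MIC, then verify predictions for both genotypes in macrophages.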